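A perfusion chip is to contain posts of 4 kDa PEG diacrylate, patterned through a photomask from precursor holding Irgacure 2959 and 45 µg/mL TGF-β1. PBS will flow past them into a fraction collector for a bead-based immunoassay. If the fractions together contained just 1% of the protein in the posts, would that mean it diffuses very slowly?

To be counted, a molecule must remain recognisable after curing, then escape, then survive collection. Multiplying those successive fractions gives:

detected fraction = cure survival × escape × handling recovery.

Inferring slow diffusion assumes that both outer factors equal one, yet illuminated initiator can erase TGF-β1's immunoassay signal. Gauge the first from working-strength solutions given light, initiator, both or neither, and the last from a dilute spike through the tubing. If cure or gel is implicated, try soaking washed blank posts, compare both routes in one perfusate, and choose by active output.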